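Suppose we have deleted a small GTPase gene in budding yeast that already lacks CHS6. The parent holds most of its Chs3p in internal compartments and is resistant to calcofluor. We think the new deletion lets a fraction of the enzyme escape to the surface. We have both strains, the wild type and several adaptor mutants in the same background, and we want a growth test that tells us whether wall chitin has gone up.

Calcofluor binds wall chitin, and growth suffers visibly once chitin and dye together pass a threshold. A small gain can leave cells below it, so a partial suppressor may look fully resistant on YPD with 50 µg/mL.

We could cross that threshold with more dye. However, trafficking mutations can weaken cells in other ways, and on YPD at 100 µg/mL such strains can fail without gaining chitin. The alternative is to hold the dose and raise the chitin. Cells reportedly make more on synthetic complete medium, which may carry a weak suppressor over the threshold. Since the dye precipitates in that medium unless it is buffered, the procedure follows.

1. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool, add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, and then add calcofluor to 50 µg/mL. Pour dye-free plates too.
2. Calibrate, because support comes from very few mutants in YPH499. Take the lowest dose that separates the weak suppressor chs6Δ apl6Δ from chs6Δ while sparing the nonspecific control chs6Δ apl1Δ.
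3. Spot tenfold dilutions of these, the new mutant, wild type and strongly restored chs6Δ apl2Δ. Score after two and three days at 30°C for reproducible, dye-dependent inhibition relative to chs6Δ.
4. Growth is indirect evidence, so measure chitin in a positive or doubtful strain. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Read N-acetylglucosamine at 570 nm by the borate and dimethylaminobenzaldehyde reaction against 0–2 mM standards.
5. Because 1 mM is 1 nmol/µL, content in nmol/mg equals mM × digest volume in µL ÷ cell mass in mg. Normalize to wild type. Restoration means exceeding chs6Δ across independent experiments.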